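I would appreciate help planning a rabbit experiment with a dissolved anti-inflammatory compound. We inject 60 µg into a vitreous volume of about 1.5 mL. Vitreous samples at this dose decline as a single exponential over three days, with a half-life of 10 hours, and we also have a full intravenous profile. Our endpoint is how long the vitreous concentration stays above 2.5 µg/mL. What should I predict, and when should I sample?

Use your measured vitreal decay directly, with concentration = (dose/vitreous volume)·exp(−k1·t). It describes exactly the quantity in your endpoint.

An extra compartment can be needed when the goal is to predict plasma after an eye injection, because drug that has left the vitreous may take many more hours to reach blood. Labs differ on that delay, so check it with early and late blood draws if you ever add a plasma endpoint. Your threshold concerns the vitreous itself, and a delay after departure does not alter the decay you measured there. You can proceed in the usual way, without the intravenous profile.

1. Calculate the starting concentration. Dividing 60 µg by 1.5 mL gives 40 µg/mL once the dose has spread. Use the dose per eye even if you inject both, and confirm that your existing curve extrapolates back to about this value.

2. Convert the half-life to a rate constant. Here k1 = ln 2/10, or 0.0693 per hour.

3. Solve for the crossing time. It is ln(40/2.5)/k1, which is four half-lives, or 40 hours. That lies within the three days you have already measured.

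4. Carry the uncertainty through. Repeat the calculation at both confidence limits of the half-life. Each hour of error in that value moves the answer by four hours, whereas a 10 percent error in volume moves it by only about an hour and a half.

5. Collect vitreous at about 2, 10, 24, 36, 44 and 60 hours, using separate eyes for each time. This anchors the slope and brackets the crossing. Make sure the assay can quantify below 0.6 µg/mL, roughly the last expected value.

6. Fit log concentration against time, inspect the residuals for curvature, and report the crossing time with its confidence interval.

For planning, expect about 40 hours above your threshold.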